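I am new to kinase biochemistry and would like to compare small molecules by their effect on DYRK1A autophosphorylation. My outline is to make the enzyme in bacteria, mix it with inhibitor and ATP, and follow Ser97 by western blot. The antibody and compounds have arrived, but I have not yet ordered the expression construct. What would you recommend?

Order Y319E in a cold-shock vector, with an N-terminal GST tag and a C-terminal Twin-Strep tag, and plan to express it at 6 °C. Those two choices, mutation and temperature, matter most. Aspartate also works at 319, whereas either acidic residue at Tyr321 leads to aggregation.

The reason is timing. Ordinary DYRK1A has already phosphorylated Ser97 while folding, and removing the phosphate does not give it a second chance. Wild type grown cold starts low but remains low with ATP. The likely missing step is activation-loop tyrosine phosphorylation, for which the mutation substitutes.

Induce your E. coli for 24 hours with 1 mM IPTG, then purify in the cold on Strep-Tactin and glutathione beads. Make wild type alongside it and check that ATP increases p-Ser97 only in the mutant.

For the comparison, hold the beads at 37 °C through 30 minutes with inhibitor, 30 more with 0.1 mg/ml BSA, and two hours with 100 µM ATP. Express each gain over the no-ATP lane as a fraction of the vehicle gain, and fit dose-response curves. This protein probably only approximates the natural intermediate, so retest promising compounds in cells before inducing wild-type expression.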